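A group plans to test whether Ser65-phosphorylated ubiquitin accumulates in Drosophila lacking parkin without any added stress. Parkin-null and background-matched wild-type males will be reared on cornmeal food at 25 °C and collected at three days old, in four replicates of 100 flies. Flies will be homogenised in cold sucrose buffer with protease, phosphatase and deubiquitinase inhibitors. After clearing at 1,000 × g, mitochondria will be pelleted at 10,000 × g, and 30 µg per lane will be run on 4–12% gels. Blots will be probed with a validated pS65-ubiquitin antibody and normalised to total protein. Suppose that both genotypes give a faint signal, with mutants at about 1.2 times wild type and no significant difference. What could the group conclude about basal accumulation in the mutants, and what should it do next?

A ratio of 1.2 suggests little accumulation only if the blot is measuring pS65-ubiquitin and the pellet contains the mitochondria that carry it. This workflow suits depolarised cultured cells, where the signal is abundant and mitochondria are readily released. Young, unstressed flies may meet neither condition.

Loss of the modification during handling is unlikely given the cold buffer and inhibitors, and sex, age and background are matched. Three days is not obviously too early, since parkin-null flight muscle already has mitochondrial defects. Nor does losing Parkin preclude a signal, because PINK1 can phosphorylate ubiquitin attached by other ligases.

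Detection remains a concern. Antibody validation does not establish that a faint signal from 30 µg exceeds background. If wild type comprised nine units of background and one of true signal, a threefold increase would read (9 + 3)/(9 + 1) = 1.2. More replicates would only measure that misleading ratio more precisely.

Recovery could also differ by genotype. Swollen, clumped or myofibril-bound mitochondria may sediment at 1,000 × g, while ruptured membranes may stay in suspension at 10,000 × g. The preparation could therefore discard the most heavily labelled material, which normalising to total protein would not correct.

The group could conclude only that it detected no difference in this fraction, leaving basal accumulation unresolved. It should repeat the comparison using denatured whole-fly lysates, diluting them and enriching ubiquitin conjugates from equal inputs before blotting. Two controls are needed: Pink1-null flies to define background, and a dilution series of phosphorylated ubiquitin chains spiked into that null lysate to establish recovery and a measurable range.

I expect, with moderate confidence, that this will reveal an increase in the mutants, because PINK1 remains active while clearance of the mitochondria it marks is impaired.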